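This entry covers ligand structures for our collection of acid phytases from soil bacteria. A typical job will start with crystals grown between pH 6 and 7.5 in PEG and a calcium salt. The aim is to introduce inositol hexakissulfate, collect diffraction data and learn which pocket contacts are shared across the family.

1. Measure IC50 at the growth pH and an acidic alternative, with and without the calcium salt. E. coli AppA is inhibited about a hundredfold less in pH 5.5 acetate than in pH 3.0 glycine, which probably accounts for its failed routine soaks. Each relative needs its own check.
2. Fix the substrate concentration and match ionic strength across pH values. Because substrate competition affects IC50, convert competitive inhibition to Ki = IC50/(1 + [S]/Km), with each pH's own Km.
3. Select the most inhibitory pH the crystals tolerate, since good growth does not guarantee good binding. Mother liquor is fine where inhibition in it is already strong.
4. Otherwise, make a fresh soak with concentrated buffer to hold the pH and ligand near its solubility limit to favor binding. Retain the PEG, but omit dispensable calcium, which might sequester ligand. Try 10–25 minutes.
5. Carry the same pH, buffer and ligand into the cryoprotectant to avoid washout, then check diffraction.
6. Accept a complex only when omit density covers the whole inhibitor, since a solitary tetrahedron suggests phosphate or sulfate.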